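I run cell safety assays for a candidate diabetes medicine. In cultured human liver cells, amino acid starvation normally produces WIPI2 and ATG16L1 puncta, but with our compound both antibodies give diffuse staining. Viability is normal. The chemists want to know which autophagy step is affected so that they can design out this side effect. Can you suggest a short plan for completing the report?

Report "prevents detectable puncta" for now, and fractionate the cells before giving the chemists a step. Both proteins could still be bound, or even enriched, on small structures that blend into the background.

Match the staining experiment's dose and timing in fed, starved vehicle and starved compound cultures. Break the cells in chilled, detergent-free sucrose buffer, spin out debris, keep an input sample and ultracentrifuge. Immunoblot input, cytosol and pellet for WIPI2, ATG16L1 and ATG12–ATG5, checking separation with calnexin and lactate dehydrogenase. Normalize each pellet band to calnexin, then divide compound by vehicle. Separately, blot for LC3-II, a lipidated mammalian ATG8, over an early time course with and without concanamycin A to distinguish formation from breakdown.

Lower pellet values with unchanged inputs favor a recruitment or retention defect. Steady or higher values with less LC3-II formation point beyond membrane binding, to lipidation or a preceding step. Preservation of both suggests faulty assembly. Because compounds can aggregate proteins, confirm by flotation that the pelleted signal travels with membranes.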